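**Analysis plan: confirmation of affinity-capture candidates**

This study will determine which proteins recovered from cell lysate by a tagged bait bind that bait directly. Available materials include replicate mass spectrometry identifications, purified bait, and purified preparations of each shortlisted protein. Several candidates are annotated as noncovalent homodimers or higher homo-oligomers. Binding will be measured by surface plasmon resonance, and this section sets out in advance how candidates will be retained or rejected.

The customary first test, titration from 0.05 to 25 µM in both orientations, will be run without acidic regeneration. Failure will not by itself exclude an oligomer, because bait that captured free subunits in lysate may recognize an interface that is buried in both orientations.

Each negative oligomer, amine-coupled at low density with light activation, will receive 30–60 second pulses of 10 mM glycine, progressing from pH 3 toward pH 2 and ending at the mildest effective condition. The essential criterion is a plateau in running buffer at 1/n of the original immobilized response for n subunits, or one half for a dimer. The bait titration will then be repeated. Unrelated analytes and an unrelated acid-treated surface will control for stickiness.

Candidates showing specific, concentration-dependent binding in either form will be retained, with the form stated. Rejection requires negatives in both intact orientations and on verified monomer. Unverified dissociation will be scored as unresolved.

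The procedure excludes covalently linked or irreversibly unfolding subunits. Its evidence base is narrow, and binding will not establish native folding or cellular function.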